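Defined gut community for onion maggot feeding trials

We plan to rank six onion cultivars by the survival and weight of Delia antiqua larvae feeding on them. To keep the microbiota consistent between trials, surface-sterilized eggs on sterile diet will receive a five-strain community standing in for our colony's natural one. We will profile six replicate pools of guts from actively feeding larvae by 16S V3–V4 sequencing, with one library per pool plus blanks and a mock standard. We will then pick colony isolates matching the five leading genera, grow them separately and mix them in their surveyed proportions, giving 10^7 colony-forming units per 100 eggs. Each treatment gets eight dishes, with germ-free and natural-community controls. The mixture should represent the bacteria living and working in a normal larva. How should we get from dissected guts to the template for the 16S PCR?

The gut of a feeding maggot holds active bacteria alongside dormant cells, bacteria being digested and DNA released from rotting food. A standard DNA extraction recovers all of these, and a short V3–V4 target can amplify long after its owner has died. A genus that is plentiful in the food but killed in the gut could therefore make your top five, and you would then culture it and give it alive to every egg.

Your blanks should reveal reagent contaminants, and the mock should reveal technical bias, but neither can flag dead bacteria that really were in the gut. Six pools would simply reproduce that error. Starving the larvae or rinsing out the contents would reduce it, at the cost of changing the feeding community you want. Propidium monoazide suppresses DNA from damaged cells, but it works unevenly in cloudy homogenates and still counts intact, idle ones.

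Ribosomal RNA would favour active cells, but what will the percentages be used for? You will turn them directly into numbers of cells. Gene copies per genome differ severalfold, whereas ribosomes per cell can differ by orders of magnitude with taxon and growth state. An RNA survey could therefore count a ribosome-rich genus many times over, and you would supply it in excess while shortchanging the other four. Sterilized eggs have no resident community to correct that imbalance, so it could alter the very survival and weight you use to rank cultivars. Dead cells seem the smaller risk when you need only the leading genera and will recover each alive from the colony.

I would use total DNA. Freeze the guts with their contents, extract each pool with a bead-beating soil kit, and amplify directly from that extract. How far the two templates disagree varies between systems, and DNA is only an approximate cell count, so confirm that the mixture matches your natural-community control for survival and weight before ranking any cultivars.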